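Antibody depletion is meant to reveal whether T cells help mice survive infection. Yet removing either the CD4 or the CD8 subset can lower survival when removing both barely does. Nobody knows why, though the remaining subset may cause damage unchecked.

Yeast binding tests show something similar. Beta-spectrin lacking its first domain barely binds a partner, but binds strongly once the next helix goes too, probably because that uncovers the site. In both cases, something left behind seems to do harm.

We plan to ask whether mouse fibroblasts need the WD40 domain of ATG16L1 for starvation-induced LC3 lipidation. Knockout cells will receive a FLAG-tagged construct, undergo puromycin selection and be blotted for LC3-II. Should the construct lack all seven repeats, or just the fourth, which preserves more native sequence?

The smaller cut leaves a remnant that could obstruct the rest, as the spared subset or helix may. Here, six repeats of a broken propeller could make the domain look indispensable.

In HeLa cells, losing one repeat can abolish lipidation, and even FIP200 binding at a retained site, whereas losing all seven can merely slow induction and depress basal turnover. Laboratories disagree, so check your fibroblasts.

1. Delete the whole domain, and compare with knockout and expression-matched full-length lines.
2. Starve for 0, 1, 3, 6 and 12 hours, with and without bafilomycin.
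3. Compare long-lived protein degradation directly between untreated lines.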